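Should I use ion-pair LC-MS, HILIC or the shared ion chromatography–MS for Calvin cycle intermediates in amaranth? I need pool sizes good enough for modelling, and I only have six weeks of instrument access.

I'd use the shared ion chromatography–MS, provided it already runs sugar phosphates and you can book enough days. It separates their isomers well and handles RuBP, FBP and SBP. The alkaline eluent can degrade triose phosphates, so measure those enzymatically in fresh extracts.

Ion-pair LC-MS/MS with tributylamine is the better choice if a dedicated system is already running it. It is well established for these compounds, but the reagent persistently contaminates instruments. I'd skip HILIC, since fixing bisphosphate tailing and isomer overlap could consume your six weeks.

Before access starts, freeze-clamp five or six plants per condition in the light, with matched gas exchange. Extract about 20 mg in cold chloroform and methanol, adding labelled standards where available, and verify calibration stocks enzymatically. Spend week one on separation, dilution linearity and spike recovery, aiming for 80 to 120% recovery and QC CVs under 15%. Use weeks two to four for samples and keep two for reruns. Expect to report Ru5P and Xu5P together.

Because amaranth is C4, your model needs compartment assumptions. RuBP and active SBP are mainly in bundle sheath chloroplasts, whereas 3PGA and triose phosphates span both cell types. Save leaf material for volume estimates, and assay aspartate and alanine separately, since the suppressor removes most amino acids.

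In some species, much of the SBP signal comes from outside the cycle, which standards can't reveal. To check amaranth, include a few leaves given 13CO2 for 30 and 60 minutes. If SBP labelling plateaus well below that of S7P, model only the fraction that labels. If you can't label, fit with and without the SBP measurement.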